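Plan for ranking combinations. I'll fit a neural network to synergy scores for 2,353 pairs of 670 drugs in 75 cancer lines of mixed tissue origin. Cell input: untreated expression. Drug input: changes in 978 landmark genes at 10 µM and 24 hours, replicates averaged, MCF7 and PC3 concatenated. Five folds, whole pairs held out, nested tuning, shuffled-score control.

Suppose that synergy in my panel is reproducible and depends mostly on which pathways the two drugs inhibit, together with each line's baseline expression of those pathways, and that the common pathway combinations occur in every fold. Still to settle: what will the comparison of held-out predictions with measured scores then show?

The question is whether the inputs carry the factors that determine synergy. Baseline expression supplies each line's pathway state directly. The drug signatures need only identify which pathways each compound inhibits, and the network can learn how these interact. Because the common pathway combinations occur in every fold, predicting a held-out pair is mostly interpolation.

One risk is that MCF7 and PC3 are unrepresentative reference lines. A drug whose target is inactive in both may give little signal, and 10 µM for 24 hours can produce generic stress responses. To overturn the expectation, these effects would have to erase the distinctions among a large share of the drug classes. That is unlikely, since many commonly targeted pathways operate in both lines, and concatenation preserves a response seen in either. The signatures serve as drug fingerprints and need not reproduce the response of each tested line. Changing or dropping a reference line might shift accuracy somewhat, but should not remove the signal.

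A second risk is that accuracy partly reflects generally synergistic drugs or lines, since individual drugs recur across folds. Shuffling scores does not isolate that contribution. Here, however, synergy is stipulated to depend mostly on pathway combinations and their expression context, so such averages should explain only part of it. A baseline using drug and line means would show how much.

Held-out predictions should therefore correlate clearly and positively with measured scores across the folds, well above the shuffled control, which should sit near zero. Highly ranked combinations should be enriched for real synergy, with extreme scores somewhat underestimated and larger errors for rare mechanisms or weak signatures. The exact correlation cannot be derived from these facts. This would support ranking untested pairs among these drugs and lines, while performance on new mechanisms or new lines would remain untested.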